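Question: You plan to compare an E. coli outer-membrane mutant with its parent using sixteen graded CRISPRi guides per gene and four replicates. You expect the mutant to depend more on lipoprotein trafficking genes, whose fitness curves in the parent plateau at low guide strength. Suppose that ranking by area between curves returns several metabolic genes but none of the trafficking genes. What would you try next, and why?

Model answer: I would first ask whether the score averages over regions that behave differently. A narrow effect fades when it is spread across a wide range with no effect. The same arithmetic affects questionnaires about feeling a rubber hand as an extra limb: a wrong-sided hand lowers ownership ratings, but pooling them with largely unchanged touch ratings can obscure this.

The trafficking curves reach their floor early, so extra sensitivity in the mutant can show only with the weakest guides. Area would understate it, and I might abandon a correct hypothesis.

I would therefore reanalyse the existing counts. I would refit every gene, allowing midpoints below zero, and compute mutant minus parent fitness at zero predicted strength. A negative difference whose bootstrap 95% interval excludes zero marks a candidate for increased sensitivity, whatever its area. After confirming that several weak guides agree, I would report the union of the weak-end and area hits.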